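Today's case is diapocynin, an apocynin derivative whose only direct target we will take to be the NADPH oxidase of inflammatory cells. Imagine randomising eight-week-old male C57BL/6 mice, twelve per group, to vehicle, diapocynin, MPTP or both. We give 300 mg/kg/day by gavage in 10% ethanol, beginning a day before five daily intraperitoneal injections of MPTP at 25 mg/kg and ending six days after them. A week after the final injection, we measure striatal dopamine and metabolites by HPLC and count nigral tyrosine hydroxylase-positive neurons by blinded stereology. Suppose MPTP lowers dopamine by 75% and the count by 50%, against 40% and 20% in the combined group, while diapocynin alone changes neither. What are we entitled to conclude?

We first ask whether the drug merely raises our readouts. It changes neither on its own, so the difference reflects a smaller lesion. Dopamine is preserved at 60% of normal instead of 25%, and tyrosine hydroxylase-positive neurons at 80% instead of 50%.

Because dosing begins before MPTP, we might wonder whether less toxin reaches the neurons. MPTP must be converted to MPP+ by monoamine oxidase B and then taken up by the dopamine transporter, and blocking either step would mimic protection. But we have taken NADPH oxidase to be the only direct target, and neither step requires it, so that explanation has little footing here. Randomisation, a shared vehicle and blinded counting support the comparison, and the chemical and anatomical measures agree.

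Assuming that the differences are statistically secure, we may conclude that diapocynin, started before exposure, partly protects striatal dopamine and nigral tyrosine hydroxylase-positive neurons at one week, preventing roughly half to three fifths of the loss. On our premise about its target, inflammatory-cell NADPH oxidase contributes to MPTP injury in these mice.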